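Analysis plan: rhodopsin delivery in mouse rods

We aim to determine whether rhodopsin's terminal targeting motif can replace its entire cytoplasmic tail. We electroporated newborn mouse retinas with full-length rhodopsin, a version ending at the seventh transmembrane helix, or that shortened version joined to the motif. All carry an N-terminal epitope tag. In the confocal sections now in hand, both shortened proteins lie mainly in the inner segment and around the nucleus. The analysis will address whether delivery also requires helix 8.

We will classify retention as inconclusive, because our cut also removed the flanking lysine, which may seat the last helix. Without it, even a working motif could remain in the endoplasmic reticulum (ER).

Before restoring helix 8, we will compare four constructs: bare, motif only, lysine only, and lysine plus motif. We will divide outer segment signal by whole-cell signal, both background-subtracted, and average per mouse. Rescue only with both additions will suggest that the junction masked the motif. We will call this ER escape, claiming targeting only above an untargeted membrane reference.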